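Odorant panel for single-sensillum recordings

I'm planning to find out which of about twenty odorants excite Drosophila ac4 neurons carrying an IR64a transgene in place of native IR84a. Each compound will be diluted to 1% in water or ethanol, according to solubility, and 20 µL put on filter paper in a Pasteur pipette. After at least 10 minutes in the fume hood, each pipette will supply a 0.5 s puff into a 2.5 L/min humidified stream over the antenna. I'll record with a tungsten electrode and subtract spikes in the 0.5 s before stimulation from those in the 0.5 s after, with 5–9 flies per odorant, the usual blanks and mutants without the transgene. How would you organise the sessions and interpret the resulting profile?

The solvent deserves a quick calculation first. Twenty microlitres of ethanol is about 16 mg, whereas a pipette's 2 mL of saturated air holds roughly 0.25 mg. Diffusion out of the pipette might remove only a milligram or a few in ten minutes, so assume ethanol remains. A puff of a few millilitres joins about 20 mL of carrier air, giving very roughly 0.5% ethanol vapour, well above most of your odorants.

Could that create false hits? The ethanol blank delivers essentially the same dose, so any firing it causes is measured. It would spoil the screen only if it drove the neurons near their ceiling, roughly 150–200 spikes/s, or varied as much as the odorant responses. Ethanol is generally a weak stimulus for these sensilla, so I would expect a small, subtractable response. Each puff also removes some volatile odorant, of which you have only about 0.2 mg, so replace cartridges after a few uses.

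The other concern is that ac4 houses additional neurons, including amine-sensitive ones, whose spikes are difficult to separate. Their responses can be large, but they also occur in your mutants without the transgene, which makes that comparison the decisive one.

Your plan should work as written. Interleave genotypes each day, identify ac4 by its remaining amine responses, and leave about a minute between puffs, longer after strong responses. Run water and ethanol blanks, aged like the odorant cartridges, at the start and end, and repeat an active odorant to check for rundown. Align the counting window to odour arrival, probably 0.1–0.2 s after triggering. Double the count difference to obtain spikes/s, subtract the matching solvent, and call responses IR64a-dependent when they exceed those in the mutant. Acids are the likeliest hits. The ranking describes responses to 1% source dilutions, since differing volatilities prevent reading it as receptor affinity.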